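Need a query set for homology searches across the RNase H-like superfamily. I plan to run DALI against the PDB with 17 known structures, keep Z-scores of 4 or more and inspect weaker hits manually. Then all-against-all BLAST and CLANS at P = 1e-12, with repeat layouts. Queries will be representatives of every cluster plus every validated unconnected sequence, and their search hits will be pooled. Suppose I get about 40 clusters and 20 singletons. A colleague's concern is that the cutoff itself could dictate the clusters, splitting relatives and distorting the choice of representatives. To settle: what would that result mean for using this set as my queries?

A threshold of P = 1e-12 will certainly separate some true relatives, since RNase H-like proteins often retain their fold after losing detectable sequence similarity. What matters is whether that separation removes anything from the search. A family split in two contributes two queries, and a sequence that loses every connection becomes a query itself. Because hits are pooled, splitting mainly costs computing time and duplicate hits. It would be damaging if small groups were discarded or clusters were counted as evolutionary families, and neither is planned. Repeat layouts check the stability of the drawing, although they do not test the cutoff.

The opposite error could lose coverage. PDB sequences carry passengers such as purification tags, fusion partners and neighbouring natural domains. A short histidine tag is very unlikely to create a link at this threshold, but a shared maltose-binding protein or polymerase domain could join otherwise distant sequences and attract irrelevant hits. Using the domain boundaries from the DALI alignments deals with this, and those alignments will already be available.

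About 40 clusters and 20 singletons would therefore give a sound set of roughly 60 queries, or somewhat more if broad clusters receive several representatives. The colleague's concern affects the number of groups but does not undermine their use as starting points. The searches can proceed with the RNase H-like domains as queries and duplicate hits merged. The set represents the structurally known diversity recovered by DALI, without implying exactly 60 families or guaranteeing detection of branches that lack a solved structure.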